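A tight cluster of recycling membranes normally sits beside a fibroblast's nucleus. Express a fluorescent probe for the lipid PI3P, and the cluster scatters, because the probe occupies lipid needed to supply it. Cargo still leaves the cell at its usual rate, so everything seems intact. More generally, a measuring reagent can change one part of a pathway while another readout behaves just as expected.

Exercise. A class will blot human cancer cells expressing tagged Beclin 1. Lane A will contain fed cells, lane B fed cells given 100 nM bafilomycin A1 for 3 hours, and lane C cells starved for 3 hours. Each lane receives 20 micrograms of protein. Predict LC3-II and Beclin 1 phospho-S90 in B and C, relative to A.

Solution. Bafilomycin corresponds to the lipid probe, LC3-II to the reassuring cargo readout, and S90 to the part that changes unnoticed. LC3-II will accumulate in B, and usually rises in C. It is tempting to predict phosphorylation only in C, and then blame a band in B on spent medium or a poor antibody.

The comparison can't supply the direction, but it is known: this bafilomycin treatment induces S90 phosphorylation in fed cells. Expect increases in both B and C, not necessarily equal. The drug probably acts through reactive oxygen species, and a 1-hour pretreatment with 5 mM N-acetylcysteine should prevent its band. Normalise to total Beclin 1, then use B/A for the drug effect and C/A for the starvation effect.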